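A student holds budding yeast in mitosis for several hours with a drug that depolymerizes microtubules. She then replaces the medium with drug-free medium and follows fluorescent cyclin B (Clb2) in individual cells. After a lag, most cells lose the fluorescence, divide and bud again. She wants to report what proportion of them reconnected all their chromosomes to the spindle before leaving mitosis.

Question 1. Can she use the proportion that lost Clb2?

No. Clb2 loss establishes only that APC/C turned on. Following a long nocodazole block, half or more of the cells that clear Clb2 can start while the checkpoint is still signalling, which is called slippage. Her count could be more than double the true one.

Question 2. Why would cells slip once the drug has gone?

Reconnection can take an hour. Modelling suggests that inhibition weakens as unattached kinetochores dwindle, allowing a chance fluctuation to activate APC/C before the last is captured. Washing may therefore even encourage slippage. Such cells can still lag and then divide, so neither observation rules it out.

Question 3. What should she measure instead?

She should record Mad2-GFP alongside Clb2-mCherry from G1 onward and score Mad2 localization when each cell's sustained Clb2 decline begins. Values above 1.1 times the G1 maximum indicate slippage, and lower values indicate satisfaction. Arrested and partially degrading cells are counted separately. Because Mad2 is a proxy for attachment, she should also follow a marked chromosome through division.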